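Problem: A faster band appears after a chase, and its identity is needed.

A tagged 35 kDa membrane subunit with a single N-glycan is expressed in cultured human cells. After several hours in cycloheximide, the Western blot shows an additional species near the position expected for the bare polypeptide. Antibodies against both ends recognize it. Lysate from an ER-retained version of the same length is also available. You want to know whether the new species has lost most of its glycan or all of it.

Likely difficulty: Size markers cannot separate these possibilities, but a calibrated blot sometimes can. Endo H leaves one GlcNAc of 203 Da, while PNGase F leaves none. Because migration reflects detergent binding, shape and charge as well as mass, the Endo H product of a membrane protein this size can sit visibly higher. Use that pair to test your gel.

1. Take the ER-retained version as your source of Endo H-sensitive protein, making sure that its tag and any sequence changes do not themselves alter migration. If they do, use the original construct from cells blocked early in glycan processing.
2. Prepare untreated, Endo H and PNGase F portions, and digest to completion. If boiling aggregates the subunit, try 1% SDS at room temperature. Add nonionic detergent before PNGase F, since SDS inhibits it.
3. Load them in that order, followed by the chase sample. Aim for thin bands of similar intensity.
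4. Look for a clear drop after Endo H, corresponding to roughly 1–1.7 kDa, and a slight further drop after PNGase F. This second gap is the essential check. Unless it is reproducible, the gel cannot distinguish one sugar from none.
5. If the gap holds, compare the new species with both digests. Alignment with the PNGase F product supports complete removal, whereas a slightly higher position suggests residual sugar.
6. Treat the chase sample with PNGase F too. A shift of the new band confirms remaining N-glycan. An unchanged band is inconclusive, since the shift may be unresolved and lone GlcNAc stubs resist the enzyme.

Limits: Evidence for this resolution is thin and qualitative. Short gels, diffuse bands or larger proteins may show no gap. PNGase F also changes asparagine to aspartate, which may affect migration. Identifying any remaining sugars requires mass spectrometry or NMR.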